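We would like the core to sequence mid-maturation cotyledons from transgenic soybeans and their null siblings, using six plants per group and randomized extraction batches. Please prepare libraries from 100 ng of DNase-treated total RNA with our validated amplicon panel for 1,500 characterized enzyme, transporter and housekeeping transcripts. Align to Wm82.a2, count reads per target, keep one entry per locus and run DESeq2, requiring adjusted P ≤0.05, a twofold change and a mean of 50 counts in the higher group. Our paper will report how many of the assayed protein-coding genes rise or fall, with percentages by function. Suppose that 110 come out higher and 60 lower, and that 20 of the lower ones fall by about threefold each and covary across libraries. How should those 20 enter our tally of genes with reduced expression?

Twenty genes falling together by a similar amount make me ask whether I am seeing twenty measurements or one transcript counted repeatedly. Soybean retains many near-identical duplicates, and a primer pair can amplify a sister copy along with its intended target. Keeping one entry per locus would not fix that by itself. But this is a validated panel of characterized transcripts, with reads counted against defined targets, so I have little reason to expect one RNA to feed twenty entries. The same design makes it unlikely that stray ribosomal or plastid RNA is being counted under dubious gene models, as can happen in whole-transcriptome libraries.

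Next I consider the transgene. If the panel amplified its transcript, it could take up reads and make other targets look lower. That would affect the panel broadly, however, and DESeq2's normalization should absorb it when nearly nine in ten targets are not called as changed. The construct might also silence related genes or compete for seed transcription factors, but either would produce real reductions in RNA, which belong in the tally whatever their cause.

Could handling produce the pattern? Randomized extraction batches make a batch effect aligned with genotype unlikely, DNase limits genomic templates, and the count threshold keeps the calls away from the noisiest range. Differences in primer efficiency should largely cancel because each target is compared with itself across plants.

The covariation is not suspicious in itself, either. Any genes that are threefold lower in the same six plants will tend to correlate across twelve libraries. Even correlation within each group would be natural for enzymes and transporters sharing a pathway or regulator. They may reflect a single regulatory event, but your paper is counting genes whose expression changes, and that does not require them to change independently.

I would count them as twenty genes, each in its usual functional category, and I am quite confident about that. Report 60 lower and 110 higher, which is 4.0% and 7.3% of the assayed genes if the 1,500 targets correspond to 1,500 protein-coding loci.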